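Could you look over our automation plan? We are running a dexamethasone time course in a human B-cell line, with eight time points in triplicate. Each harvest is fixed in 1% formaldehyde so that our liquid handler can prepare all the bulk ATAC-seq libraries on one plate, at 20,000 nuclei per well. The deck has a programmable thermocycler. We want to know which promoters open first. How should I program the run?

Your reads will come from wherever Tn5 can insert adapters, and that depends jointly on crosslinking and temperature. Heating lowers transcription start site (TSS) enrichment in native nuclei but raises it in fixed ones. Replace the customary 37 °C with 55 °C, and expect roughly 1.5 times the enrichment.

Program 30 minutes of tagmentation without shaking. To each 20 µL reaction, dispense 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K. Seal the plate, shake it at 1,000 rpm and 65 °C for 15 hours, and purify.

You will lose a little enhancer coverage and gain mitochondrial reads. If half your reads are mitochondrial, order at least twice your nuclear target.

Support for this setting is limited to one cell line, so first run spare nuclei at each temperature. Compare TSS enrichment, mitochondrial share, nuclear reads in pooled peaks and coverage of your promoters. Then lock the program for every time point, because temperature shifts apparent motif accessibility and could mimic a drug response.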